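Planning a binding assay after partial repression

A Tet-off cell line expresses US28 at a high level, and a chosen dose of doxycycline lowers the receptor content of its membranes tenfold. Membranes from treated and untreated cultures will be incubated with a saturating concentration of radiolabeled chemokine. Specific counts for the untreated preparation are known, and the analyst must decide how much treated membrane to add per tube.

First consider what the assay measures. Downstream outputs of US28, such as inositol phosphates, can stay high after most of the protein is gone, probably because little receptor is needed to saturate the pathway. Saturation binding counts sites directly and involves no such amplification, so ordinary proportionality is appropriate.

Expect about one tenth of the specific counts per milligram of membrane protein. Adding ten times as much treated membrane should restore the original counts, provided the filters can take it. Measure nonspecific binding at that load, and keep bound ligand below about 10% of the total added.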